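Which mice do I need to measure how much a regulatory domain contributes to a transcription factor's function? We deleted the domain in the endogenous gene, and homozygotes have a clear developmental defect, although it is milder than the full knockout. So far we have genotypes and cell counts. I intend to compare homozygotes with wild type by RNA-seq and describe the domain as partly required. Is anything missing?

You could end up calling the domain much less important than it is. If it helps repress its own gene, deleting it can double or triple the protein, and the extra weakened molecules partly compensate. A clear defect does not exclude this.

Obtain a null allele now. Cross deletion carriers (Δ/+) with null carriers (+/−), which gives a quarter each of Δ/−, +/−, Δ/+ and +/+. Keep producing Δ/Δ alongside them.

Before sequencing, run intracellular flow cytometry on stage-matched cells with an antibody against a retained region. Using geometric mean fluorescence, calculate R = (mutant − null)/(wild type − null), where null means cells lacking the factor entirely. Whichever of Δ/− and Δ/Δ has R closest to one becomes your main comparison with +/+. Expect Δ/− if homozygotes reach about twofold or more. With slight overexpression, one copy may undershoot, so also compare Δ/− with +/−.

Phenotype both mutants. Less protein and a worse defect in Δ/−, with nearly normal +/− mice, supports compensation. The evidence comes from one factor, so measure each allele. If protein is unchanged, homozygotes suffice.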